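To find genes that keep nerve signals steady, researchers partly block a fly muscle's receptors and see whether its nerve compensates. Some mutants fail in the usual low-calcium bath but, for unexplained reasons, succeed at the body's own calcium level. One test condition makes a limited defect look absolute.

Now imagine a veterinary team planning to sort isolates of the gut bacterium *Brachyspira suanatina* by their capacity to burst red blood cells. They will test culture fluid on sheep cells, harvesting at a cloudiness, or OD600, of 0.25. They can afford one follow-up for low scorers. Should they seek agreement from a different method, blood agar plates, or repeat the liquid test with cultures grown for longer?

Here too, different strains meet a single setting, and any that work best beyond it will seem deficient. Culture density stands where calcium stood, so capable bacteria might be filed as weak.

In the related pig bacterium *B. hyodysenteriae*, an isolate can look weak both on plates and at 0.25, yet show full strength at about 0.55. The cause is unknown, and the same behaviour in *B. suanatina* is only a possibility, but plates couldn't exclude it. The team should choose the longer growth. They should pick a denser harvest from pilot growth curves, trying about 0.55 first, grow strong and weak controls to the same density, and reserve "weak" for isolates that lag clearly at both harvests.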